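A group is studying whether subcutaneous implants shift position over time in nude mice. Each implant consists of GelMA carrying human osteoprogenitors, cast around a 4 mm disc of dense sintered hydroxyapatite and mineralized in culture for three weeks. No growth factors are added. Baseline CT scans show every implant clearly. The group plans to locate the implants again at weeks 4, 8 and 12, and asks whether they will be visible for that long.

CT detects an implant when enough mineral remains to lift its voxels above a threshold. The amount present follows a simple balance:

Mineral at time t = starting mineral + mineral deposited − mineral removed.

In a hydrogel alone, the starting amount is a small deposit made during culture. Without an osteoinductive factor such as BMP-2, deposition may fail to keep up with removal. Limited evidence suggests that such gels can lose their signal after about week 5, which is why they are used within three weeks.

Here, however, the starting mineral is dominated by a dense sintered hydroxyapatite disc. This material resorbs very slowly, so removal over twelve weeks is tiny compared with the starting amount. Even if deposition is zero and the gel loses all its own mineral, the balance stays close to the mineral content of the disc.

The planned schedule therefore holds. Scan at weeks 4, 8 and 12 with consistent animal positioning, segment the disc at a fixed threshold, and measure its center relative to the same skeletal landmarks. Visibility requires neither an earlier endpoint nor BMP-2.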